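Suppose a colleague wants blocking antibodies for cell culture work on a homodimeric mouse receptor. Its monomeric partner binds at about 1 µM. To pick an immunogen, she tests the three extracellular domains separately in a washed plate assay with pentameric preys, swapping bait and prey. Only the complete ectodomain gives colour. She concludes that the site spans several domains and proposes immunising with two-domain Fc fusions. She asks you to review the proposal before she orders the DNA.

The order should wait until the three single domains have been tested by surface plasmon resonance (SPR). With a homodimeric receptor, a domain that gives no colour as bait or prey can still bind about as tightly as the whole ectodomain once it is on a chip. Her wells support only "binding not detected in the plate assay", and she may already have the immunogen she wants.

She should load a streptavidin chip with about 150 response units of biotinylated tag alone, then capture each biotinylated domain and the ectodomain in separate cells, multiplying 150 by each protein's mass relative to the tag. Next she should gel-filter the partner and promptly inject 0.1 to 10 µM at 20 µl/min in HBS-EP at 37°C, regenerating between cycles and confirming that repeats overlay. Fitting reference-subtracted plateaus against concentration C with R = Rmax × C / (KD + C) gives each affinity.

Pairs or Fc dimers become worthwhile if only the ectodomain binds even after she has tried denser fragment surfaces and examined folding. If one domain saturates with a KD close to the ectodomain's, she should immunise with that domain.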